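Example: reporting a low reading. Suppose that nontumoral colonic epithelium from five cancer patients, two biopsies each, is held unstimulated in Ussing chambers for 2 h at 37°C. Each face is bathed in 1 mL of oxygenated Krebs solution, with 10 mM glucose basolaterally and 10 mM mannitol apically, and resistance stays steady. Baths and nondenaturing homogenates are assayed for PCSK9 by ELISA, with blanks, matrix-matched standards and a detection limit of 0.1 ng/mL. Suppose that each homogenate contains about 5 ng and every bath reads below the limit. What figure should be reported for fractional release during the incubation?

Let's first turn the detection limit into an amount. Each 1 mL bath holds less than 0.1 ng, so together they hold less than 0.2 ng. With 5 ng left in the tissue, our ceiling is 0.2 divided by 5.2, or about 4%.

Could excision and simple buffer have shut secretion down? We have warm, oxygenated tissue supplied with glucose for only two hours. Steady resistance doesn't directly demonstrate secretion, but an energy failure severe enough to stop constitutive export would probably disturb the barrier too. A general shutdown is unlikely.

We should also remember that Ussing chambers were developed for ions, which diffuse readily and stay dissolved. A dilute protein can linger in tissue or stick to chamber walls, and matrix-matched standards don't correct for losses before sampling. Losing half would raise our ceiling to roughly 7%, while concealing release of a quarter of the total would require nearly 90% loss. Some loss is plausible, but nothing here points to that much. A low PCSK9 spike carried through a chamber incubation would measure the wall loss if we needed a corrected bound.

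We should report fractional release as undetected, below about 4% over two hours for both baths combined, or below about 2% per face. We should state the 0.1 ng/mL limit and specify that this describes PCSK9 recovered in the baths from unstimulated tissue. It is an upper bound, so we shouldn't substitute zero or half the limit.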